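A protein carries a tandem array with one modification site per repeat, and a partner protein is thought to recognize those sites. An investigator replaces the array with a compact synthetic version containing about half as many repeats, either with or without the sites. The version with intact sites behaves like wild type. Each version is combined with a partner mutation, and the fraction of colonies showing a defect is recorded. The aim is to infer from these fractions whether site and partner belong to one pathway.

The telling detail is that half the repeats are missing, which makes the supposed double mutant a triple mutant.

Write the defect frequency as f(L, s, p), where L is length, and s and p equal 1 when the site or partner is mutant and 0 otherwise. At a given length, let a = f(L, 1, 0), b = f(L, 0, 1) and d = f(L, 1, 1).

With negligible background, a colony escapes two independent defects with probability (1 − a)(1 − b), so d = a + b − ab. If both mutations interrupt one route, the stronger sets the outcome, so d is about max(a, b).

A normal control establishes only that f(short, 0, 0) matches f(native, 0, 0). Even equal values of a at both lengths place no constraint on d. Extra repeats might matter only once site and partner are both impaired. Thus d can show strong synergy on the short array and epistasis on the native one, and its native value must be measured. The procedure follows.

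1. Synthesize a native-length array substituted in every repeat, and place it at the endogenous locus.

2. Measure all 2 × 2 × 2 = 8 genotypes. Comparing f(short, 0, 1) with f(native, 0, 1) shows whether truncation alone interacts with the partner.

3. Compare d with both predictions at each length. They differ by only min(a, b) × (1 − max(a, b)), so report uncertainty across biological replicates.

4. Conclude from native length. Epistasis there supports one pathway, particularly with binding evidence. Synergy restricted to the short array indicates buffering by length. Synergy at both favors separate contributions, though partial-function alleles in one pathway remain possible.

5. Seek hidden effects of shortening in a sensitized background. Complete deletion is a different value of L and cannot stand in for it.

6. Check a second phenotype. Any partner tag is another variable, so combine the tagged wild-type partner with each array.

The algebra permits a reversal without predicting how often or why it occurs. Experimental support is limited to one protein pair, so let your own eight genotypes decide.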